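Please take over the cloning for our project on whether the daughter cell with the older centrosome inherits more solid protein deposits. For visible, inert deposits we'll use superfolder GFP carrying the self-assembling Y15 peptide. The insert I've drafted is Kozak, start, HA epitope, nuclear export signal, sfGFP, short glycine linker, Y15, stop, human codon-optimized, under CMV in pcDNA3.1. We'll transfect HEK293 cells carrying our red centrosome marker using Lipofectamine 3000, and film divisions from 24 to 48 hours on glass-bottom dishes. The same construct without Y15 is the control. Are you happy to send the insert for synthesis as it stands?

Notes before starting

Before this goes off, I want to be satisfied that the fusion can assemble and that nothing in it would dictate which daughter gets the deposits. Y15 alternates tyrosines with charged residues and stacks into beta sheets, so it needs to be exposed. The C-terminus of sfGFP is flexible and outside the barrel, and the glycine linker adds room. That makes the peptide accessible, but doesn't show that it assembles with nothing after it, which is how the draft leaves it. Since the whole project needs visible deposits, does ending on Y15 matter?

It can, though this rests on limited experimental evidence, and I couldn't have predicted it from the chemistry. Y15 at the extreme C-terminus of sfGFP tends to give weak assembly. A trailing HA epitope brings it up to about the level of an N-terminal tag. No mechanism is established and the rule hasn't been shown for other cargoes, but sfGFP is exactly what we are using. I wouldn't count on strong CMV expression to make up the difference, particularly as the most heavily loaded cells may not divide.

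So I'll make one change before ordering and move HA from the front to the end: Kozak, start, nuclear export signal, sfGFP, glycine linker, Y15, HA, stop. The control gets the same layout without Y15. A look at both 24 hours after the first transfection will show whether we have enough tag-dependent cytoplasmic puncta to start filming.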